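It is easy to read equal concentrations of alpha-1-antitrypsin as equal treatments. Yet medium from blood cells exposed to one commercial preparation of this protein curbs an inflammatory signal, while another preparation does almost nothing. The probable difference is a reactive sulfur group freed during some purifications. More generally, standardizing one property leaves manufacture free to alter others.

**Worked case**

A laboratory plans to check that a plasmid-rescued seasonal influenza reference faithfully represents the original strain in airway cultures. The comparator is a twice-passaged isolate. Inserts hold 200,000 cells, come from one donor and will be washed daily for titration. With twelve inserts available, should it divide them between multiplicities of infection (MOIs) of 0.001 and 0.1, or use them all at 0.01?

Here too, products of different processes are being equalized by a single assay. Differences invisible to that assay travel into the experiment and emerge looking like biology. Infectious titer takes the place of protein concentration, and passage history that of purification. The hidden variable is probably the load of defective interfering particles, which could depress the isolate and make a faithful reference seem unrepresentative.

The protein example cannot tell us which dose to use. That is a particular finding about influenza, still thinly supported: a twice-passaged isolate can grow worse than rescued virus at both 0.01 and 0.1, although they agree at 0.001.

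The laboratory should therefore divide its inserts. Give three per virus 200 infectious units and three 20,000, specifying the lower dose as primary. If that dose fails to infect every insert, raise it about threefold for both viruses. Read a deficit appearing only at 0.1 as a probable artifact of the stock.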